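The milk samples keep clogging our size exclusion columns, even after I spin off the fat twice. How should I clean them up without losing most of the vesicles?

The culprit is probably casein, whose micelles survive defatting and overlap vesicles in size. I'd remove it by mild acid precipitation.

Dilute the skimmed milk with an equal volume of water, warm it to 37 °C for 10 minutes, and slowly stir in dilute acetic acid to pH 4.6. After 5 to 10 minutes, spin at 10,000 × g for 10 minutes. Rinse the curd with a little pH 4.6 buffer, respin and pool the supernatants to recover trapped vesicles. Neutralise promptly, then filter at 0.45 µm just before loading, since neutralising can bring down calcium phosphate. The whey should be translucent, so recheck the precipitation pH if it's still milky.

Acid can alter vesicle surface proteins. If those matter, mix skimmed milk with an equal volume of 0.25 M EDTA at neutral pH for 15 minutes on ice, then spin and filter. This breaks up the micelles, though it leaves more protein for the column to separate. For cow's milk, chymosin is another good option near neutral pH.

Keep loads to about 5% of the bed volume, avoid concentrating until viscous, and compare CD9 or TSG101 recovery on a split sample before committing the rest. Whenever possible, remove fat and cells before freezing, because thawing creates fragments that are hard to separate from vesicles.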